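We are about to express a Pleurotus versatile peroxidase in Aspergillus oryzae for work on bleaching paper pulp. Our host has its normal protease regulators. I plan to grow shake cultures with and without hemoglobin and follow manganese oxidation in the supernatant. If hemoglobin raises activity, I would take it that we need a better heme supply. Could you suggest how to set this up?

An activity reading from a supernatant reflects how much enzyme was secreted, how much carries its cofactor, how much has survived in the broth, and any background from the medium. Hemoglobin adds both heme and a good deal of protein, so a higher reading cannot tell you which mattered.

For manganese peroxidase in one ΔprtT Aspergillus niger strain, grown in flasks with maltose and casamino acids, heme-free soy protein or skim milk is at least as effective as hemoglobin. Serum albumin is only about half as effective there, which makes it a misleading sole control. Results differ among labs even for A. niger, where hemin sometimes helps. The substitution has not been established for your fungus or enzyme, so treat soy as a candidate and test it directly.

1. Autoclave a 50 g/L soy protein stock at 121 °C for 15 minutes.
2. Put the hemoglobin through a 0.2 μm filter. In the A. niger system, autoclaving it loses more than half the resulting activity.
3. Make up hemin just before use, without autoclaving.
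4. Start triplicate cultures in five conditions: base medium, 2.5 g/L hemoglobin, 5 g/L soy, 500 mg/L hemin, and both soy and hemin at those doses.
5. Grow untransformed A. oryzae in the same five media. Hemoglobin and hemin can produce apparent peroxidase activity, so each medium needs its own blank.
6. Sample on the second and fourth days, subtract the blanks, and calculate each gain over base medium.

These flasks will show what to feed the culture, although they will not reveal why it works. Should every supplement fail, investigate expression and secretion. Should soy give less than hemoglobin, use the strongest condition. Should it give as much or more, make your pulp enzyme with soy, and add hemin only if the pair outperforms soy alone.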